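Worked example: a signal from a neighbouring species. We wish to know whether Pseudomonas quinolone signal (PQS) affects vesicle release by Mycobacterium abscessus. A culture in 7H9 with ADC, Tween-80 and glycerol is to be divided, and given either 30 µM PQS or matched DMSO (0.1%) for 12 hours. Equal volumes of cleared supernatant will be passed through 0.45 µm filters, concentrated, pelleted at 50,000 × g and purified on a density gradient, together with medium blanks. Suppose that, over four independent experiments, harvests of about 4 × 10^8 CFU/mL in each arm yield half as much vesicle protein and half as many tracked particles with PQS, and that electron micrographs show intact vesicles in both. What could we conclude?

The first consideration is whether fewer vesicles simply reflect fewer cells. PQS binds iron and enters membranes, so it could slow growth or injure the bacteria. However, DMSO is matched and low, and both arms come from one culture and finish at about 4 × 10^8 CFU/mL. To explain the result, the treated arm would need roughly half the biomass over most of the 12 hours while still reaching the same final count. Clumping makes mycobacterial counts imprecise, but Tween-80 limits it, and any extra clumping caused by PQS would mean that the treated cells were undercounted, strengthening the decrease per cell. Lysis would also tend to add debris rather than remove particles.

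A second possibility is that the medium contributes to the measurements, since ADC supplies abundant albumin and both detergent and PQS can form aggregates. The gradient removes most of this material, and the blanks measure what remains. A background shared by both arms would shrink the apparent difference, while PQS particles would raise the treated count.

Finally, PQS might make vesicles aggregate or change density, so that they are lost during purification. That would have to remove half of the material. With albumin and Tween-80 in large excess to bind the compound, such a loss is unlikely, and the micrographs give no suggestion that vesicles are being disrupted. Agreement between protein and particle counts also indicates fewer vesicles of similar average protein content.

The reasonable conclusion is that 30 µM PQS roughly halves the net release of vesicles per viable M. abscessus cell over 12 hours in this medium, without a detectable effect on final viable numbers. The experiment leaves the mechanism open, including whether PQS is sensed as a signal or acts through iron binding or the cell envelope, but the reduction itself is well supported.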